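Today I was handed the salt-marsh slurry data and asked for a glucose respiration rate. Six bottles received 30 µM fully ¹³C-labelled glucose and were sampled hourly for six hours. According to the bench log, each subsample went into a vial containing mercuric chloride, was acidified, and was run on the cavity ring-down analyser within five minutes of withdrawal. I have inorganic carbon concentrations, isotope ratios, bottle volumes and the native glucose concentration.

Labelled CO₂ in a vial reflects all the substrate respired up to analysis, whether in the bottle or afterwards. That matters when vials are stored, since cells can survive mercury and keep consuming leftover label. For stored vials I would want frozen partners, to check the labelled carbon against substrate loss.

These were acidified and read within five minutes, so there was no storage period to worry about. I will regress excess ¹³C against time as usual, account for withdrawals, headspace and slurry dilution, and divide by the labelled fraction of the glucose.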